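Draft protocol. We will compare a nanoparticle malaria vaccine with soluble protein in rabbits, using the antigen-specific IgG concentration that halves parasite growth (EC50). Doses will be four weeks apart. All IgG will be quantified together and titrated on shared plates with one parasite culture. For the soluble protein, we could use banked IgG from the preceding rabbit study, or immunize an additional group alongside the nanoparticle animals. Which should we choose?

Comments. Most readers would worry about the assay changing between studies, but shared plates and joint quantification take care of that.

My concern is that the first option measures precision inside two separate runs and then compares across them. Whatever is constant within a run adds nothing to its scatter, however much it affects the answer. In brain imaging, the neural network layer that best matches a region can replicate across listeners and still change with the scoring metric, because every replication used the same one.

Here the constant is the rabbit cohort. Identical vaccination can give EC50s two- to threefold apart in different cohorts, even per microgram of specific IgG, and remeasuring banked samples leaves that gap intact. The evidence is limited and the cause unknown, so the nanoparticle could be either flattered or wrongly rejected. Take the second option.

1. Randomize one batch among nanoparticle, soluble protein on its original regimen, and negative control.
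2. Immunize at one facility over the same period, with equal intervals from final dose to bleed.
3. Fit one EC50 per rabbit, and report the concurrent groups' geometric mean ratio with its confidence interval.
4. Keep banked samples as a separate group. A change from their original values suggests drift or storage damage. If they are unchanged but differ from the fresh soluble-protein group, suspect cohort or vaccine lot.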